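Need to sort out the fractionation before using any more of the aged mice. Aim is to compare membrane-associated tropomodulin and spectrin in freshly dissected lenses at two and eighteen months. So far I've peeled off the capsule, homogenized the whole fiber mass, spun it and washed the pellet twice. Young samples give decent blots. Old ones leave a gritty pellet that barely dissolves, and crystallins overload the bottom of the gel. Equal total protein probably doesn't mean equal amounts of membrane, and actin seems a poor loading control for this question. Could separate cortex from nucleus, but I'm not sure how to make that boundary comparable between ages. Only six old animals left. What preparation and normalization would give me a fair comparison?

I'd compare the outer cortex, and report the fraction of each protein that pellets. The grit is probably compacted nucleus and insoluble crystallin, which inflates pellet protein with age.

1. Rehearse on young lenses, then one old mouse. Pool each animal's two lenses.
2. Decapsulate and remove cortex to a fixed depth, say 200 µm, checking diameters on photographs before and after. This matches depth, though not cell age. Freeze the cores separately.
3. Homogenize in cold buffer, such as 20 mM Tris pH 7.4, 100 mM NaCl, 2 mM MgCl2, 1 mM EGTA, DTT and protease inhibitors. Save some input.
4. Spin at 30,000 g for 20 minutes and wash twice, keeping the washes with the supernatant. Avoid urea or alkaline washes, which strip your targets.
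5. Dissolve the pellet in 2% SDS with DTT and sonication, adding 8 M urea without heating if needed. Check that little residue remains.
6. Blot input, supernatant and pellet as known proportions on a gradient gel, with dilutions to confirm linearity. Calculate pellet divided by pellet plus supernatant, using input to check recovery.

For abundance per membrane, normalize to pellet phospholipid, measured before adding SDS. Aquaporin-0 is a simpler cross-check, but is truncated with age and aggregates when boiled. Include spectrin fragments in your analysis. If old pellets hold more target, use sucrose flotation to distinguish membrane binding from aggregation.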